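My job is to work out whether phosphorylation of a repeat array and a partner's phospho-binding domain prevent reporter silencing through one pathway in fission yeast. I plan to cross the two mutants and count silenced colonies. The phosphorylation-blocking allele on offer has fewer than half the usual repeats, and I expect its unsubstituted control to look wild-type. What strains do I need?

That cross would give me three mutations, because shortening counts too. With Spt5 and its partner Prf1, shortening turns apparent epistasis into strong synergy while the short control looks normal, so my control can't clear this allele. I need every repeat substituted in a native-length array at the endogenous locus. I'll plate wild type, both singles and the double together, adding tagged wild-type partner with each array if there's a tag. A double resembling the stronger single would support one pathway. I'll order the full-length synthesis and base my assignment on that.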